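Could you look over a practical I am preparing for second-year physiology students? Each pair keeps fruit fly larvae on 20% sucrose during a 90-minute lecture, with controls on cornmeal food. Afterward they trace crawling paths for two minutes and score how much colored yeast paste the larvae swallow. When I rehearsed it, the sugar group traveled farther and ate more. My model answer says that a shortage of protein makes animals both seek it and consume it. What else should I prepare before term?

Larvae that have spent 90 minutes on 20% sucrose are thirsty as well as short of protein. The solution is 200/342, or 0.58 M, and pulls water out of them, so expect them to drink about twice as much as controls. A quarter of an hour on water brings their crawling back to about normal while they still lack protein. Your model answer therefore joins two effects that can have different causes.

Build the class around that recovery. Have every pair move half their sucrose larvae onto plain water for 15 minutes, leave half on sucrose, and test both beside fed larvae. They should repeat the tracing and the yeast scoring, since each measurement needs its own test. Whatever recovers points to water balance, and whatever persists may be nutritional. Insist on one quick, standard rinse. Larvae left in a wash dish while students find their pens may recover before anyone traces them.

Then share four further jobs among the benches.

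1. Starve larvae on water-soaked paper for the same 90 minutes. They also crawl faster and straighter, although they have water, and 15 minutes of food reverses it. Similar paths can thus come from different needs.

2. Score dyed water intake beside yeast intake in fed, starved and sucrose groups. Both deprived groups should take more yeast, but only the sucrose group more water. Keep using yeast, because sugar-fed larvae may eat no extra cornmeal food.

3. Mix 20% sucrose into complete food. Yeast intake should stay normal, linking that appetite to absent protein.

4. Try sucralose at similar osmolarity. Expect faster crawling, which is only suggestive because these larvae are also unfed.

Do not set up afternoon dishes at breakfast, as deaths begin after five hours on this sucrose. The revised answer should say that yeast intake shows protein appetite, while recovery on water implicates thirst in crawling. Give credit for noting that water loss was inferred and that sugar or hunger could still contribute.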